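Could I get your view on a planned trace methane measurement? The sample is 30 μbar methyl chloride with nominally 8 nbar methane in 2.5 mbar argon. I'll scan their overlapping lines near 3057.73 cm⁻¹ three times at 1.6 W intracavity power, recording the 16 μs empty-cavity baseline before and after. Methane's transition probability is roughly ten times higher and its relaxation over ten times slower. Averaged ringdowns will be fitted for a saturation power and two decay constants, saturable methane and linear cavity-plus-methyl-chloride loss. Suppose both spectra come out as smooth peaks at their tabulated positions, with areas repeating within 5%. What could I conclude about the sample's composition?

You could conclude that the sample contains both methyl chloride and trace methane, and estimate each amount from its own peak area and tabulated line strength.

The separation works because the gases saturate so differently. Ten times the transition probability and over ten times slower relaxation make methane roughly a hundred times easier to saturate, or more. Its absorption is suppressed early in the ringdown and returns as the light fades, while methyl chloride and the mirrors give an essentially constant loss rate. The curvature of the decay on a log plot therefore identifies methane.

Could the fit be handing one gas's absorption to the other? If that were substantial, I'd expect the methane spectrum to pick up a shoulder or shift towards the methyl chloride line, with a matching dent in the other spectrum. Poorly constrained constants would also give opposing point-to-point scatter and unstable areas. Two smooth peaks, each at its own tabulated position and repeating over three scans, would argue strongly against both failures.

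So I'd subtract the empty-cavity rate, about 6.3 × 10⁴ s⁻¹, from the linear term, divide both gas decay rates by the speed of light, and integrate over wavenumber. Dividing by the line strengths gives number densities. The nominal fill corresponds to about 3 ppm methane and 1.2% methyl chloride for comparison. Quote the 5% as repeatability, with line-strength and fit uncertainties included separately in the absolute amounts.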